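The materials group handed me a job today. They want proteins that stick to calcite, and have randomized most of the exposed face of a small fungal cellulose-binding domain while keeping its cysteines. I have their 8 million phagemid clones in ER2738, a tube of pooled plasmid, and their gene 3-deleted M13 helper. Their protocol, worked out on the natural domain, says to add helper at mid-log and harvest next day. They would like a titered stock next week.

Their protocol has only been tried on a protein that the cells tolerate. Many of these variants could misfold and burden the host, and superinfection might leave me several logs short. ER2738 is F-positive, so escaping phagemids could carry harmful variants into other producers. That is only a hypothesis, and I don't know whether this fold is affected. I'll compare small preparations of the natural domain, the pool and a mixture, and keep their protocol if the pool does well.

Meanwhile I'll put the helper genome into DH5alpha by transformation and make electrocompetent cells. Having no F pili, they are closed to reinfection. If the pool does badly, I'll electroporate the plasmid into them, aiming for 24 million transformants to keep about 95%, assuming even abundance. Recovery comes next, then overnight growth at 32°C in an unbaffled flask with both antibiotics.

I still need F-positive cells for counting particles and rescuing whatever binds calcite. Each rescued pool will go back into the helper-carrying DH5alpha as purified DNA. Sequencing before and after packaging will show what I have lost.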